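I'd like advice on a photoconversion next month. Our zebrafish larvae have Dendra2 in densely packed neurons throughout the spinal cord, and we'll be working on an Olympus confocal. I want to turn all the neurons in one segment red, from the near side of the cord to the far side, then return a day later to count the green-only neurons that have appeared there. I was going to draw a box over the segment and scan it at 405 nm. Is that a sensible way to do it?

Light at 405 nm converts Dendra2 above and below the focal plane as well as within it. That is a problem when someone wants one neuron in a packed cord, because red neighbors can contribute processes that get assigned to the target. For that job, it is worth comparing simultaneous 473 nm and 635 nm light, which can confine conversion to one cell.

You want the entire thickness of a segment red. The cells at other depths are all intended targets, so converting them helps you, and a thinner conversion zone would only make the work slower.

Go ahead with your box. Scan it at 405 nm, stepping the focus through the cord as needed. Then take a stack in both colors and confirm that neurons on the far side have turned red too, since a missed cell would look like a new arrival tomorrow. Give any incompletely converted levels another pass, save the final stack as your baseline, and use the same 405 nm procedure for the remaining larvae.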